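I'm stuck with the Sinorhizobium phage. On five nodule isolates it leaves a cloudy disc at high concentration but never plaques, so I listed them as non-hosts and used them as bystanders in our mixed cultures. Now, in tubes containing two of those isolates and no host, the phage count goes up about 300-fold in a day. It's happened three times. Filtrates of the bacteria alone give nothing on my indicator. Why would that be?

Most likely at least one of those isolates is a host. A cloudy disc without plaques leaves host status open, because it can come either from effects that yield no progeny, such as lysis from without, or from infection that spreads too poorly to make a plaque. A phage can multiply in broth yet fail to plaque because adsorption is slow, bursts are small or the lawn outgrows it, and heavy exopolysaccharide in rhizobia can make this worse. The cloudy discs could also reflect temperate infection with surviving lysogens. A repeatable 300-fold rise means something is producing phage, and your clean filtrates argue against spontaneous prophage release.

The next possibility is that you are selecting a host-range mutant, which could happen all three times if it is already in your stock. Less likely, your usual host has slipped in with the lysate or an isolate culture, or infection is inducing a resident prophage that plaques on your indicator.

To separate these, restreak both isolates twice from single colonies and pass the phage stock through a 0.2 µm filter. Add about 10^5 PFU/ml to early log cultures of each isolate alone, the pair, the known host and sterile medium. Use your mixed-culture conditions, and titre filtrates on the indicator at 0, 6 and 24 hours. Run this twice, in duplicate.

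A rise with one isolate identifies your host, whereas losing the effect after cleanup points to contamination. If only the pair works, one may be altering the other's susceptibility, so try each in the other's spent medium. Also spot dilutions of the recovered phage on both isolates. If it now plaques, you have a mutant or a phage modified to escape restriction, and only the mutant should keep that ability after passage through the original host. Check a few output plaques by PCR or restriction digest to confirm that they are your phage.

Test the other three isolates the same way before using them as bystanders, since the discs alone can't tell you which will amplify the phage, and revisit any experiments that assumed they were inert. Replace any that amplify the phage with strains that neither amplify nor appreciably adsorb it. For now, record all five as "zone without plaques, host status undetermined". Add any with a reproducible rise to the host range, noting that they were identified in broth.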